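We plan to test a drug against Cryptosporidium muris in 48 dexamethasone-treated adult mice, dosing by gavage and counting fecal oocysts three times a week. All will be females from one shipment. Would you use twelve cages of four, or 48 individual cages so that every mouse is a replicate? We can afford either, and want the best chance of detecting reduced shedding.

Your second option gains replicates by changing how the animals live. Whenever a statistical convenience alters living conditions, it can also alter the response being counted, and extra replicates are worth little if that response shrinks toward the detection limit.

Here the convenience is isolation, and the response is shedding in untreated mice. With the related parasite C. parvum, only about 60% of immunosuppressed mice shed detectably when kept alone, against over 90% in fours, and output is several to tens of times lower. The evidence is limited and the cause unknown, so for C. muris this is only a suspicion. If it holds, a useful drug could look inactive.

I would choose fours, since isolation may weaken the control infection you depend on. Randomize six whole cages to each arm, mark the mice, and put each in a clean beaker for about ten minutes to collect pellets. Include a random cage effect in the analysis. If you still prefer individual cages, first pilot untreated mice under both arrangements, and isolate only if the lone animals shed often and heavily enough.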